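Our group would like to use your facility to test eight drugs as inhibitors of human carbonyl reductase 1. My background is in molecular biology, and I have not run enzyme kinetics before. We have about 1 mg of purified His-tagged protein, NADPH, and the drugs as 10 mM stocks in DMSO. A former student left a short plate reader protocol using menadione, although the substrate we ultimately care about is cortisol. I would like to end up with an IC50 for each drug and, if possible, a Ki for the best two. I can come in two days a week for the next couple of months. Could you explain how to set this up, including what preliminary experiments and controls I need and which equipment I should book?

I would measure the IC50 and Ki values with menadione, then confirm the best two drugs with cortisol, whose turnover is too slow for a convenient plate assay. Two months is realistic, and 1 mg should cover over a thousand wells. Book half days on a temperature-controlled reader with kinetic absorbance at 340 nm, plus two late LC-MS sessions. You will also need a multichannel pipette and UV-transparent 96-well plates.

1. In week one, establish the assay. Try 200 µL of 100 mM phosphate, pH 7.4, with 100 µM fresh NADPH, 100 µM menadione and 0.01% Triton X-100 at 25 °C. Test 10–200 nM enzyme, choosing a level that gives a linear absorbance decrease for five minutes. Freeze single-use enzyme aliquots and protect menadione from light.

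2. In week two, find Km, the substrate concentration giving half the maximum rate. Fit initial slopes at 5–250 µM menadione to the Michaelis-Menten equation, aiming for about 10% substrate consumption.

3. In weeks three and four, measure IC50 values with menadione near Km. Use ten threefold drug dilutions from 100 µM in duplicate, keeping total DMSO constant and below 2%. Preincubate drug, enzyme and NADPH for ten minutes, then add menadione and mix. Run this on three days and fit four-parameter curves.

4. In weeks five and six, measure Ki. Cross six menadione concentrations spanning Km with drug at 0, 0.3, 1 and 3 times its IC50. Fit all the data together in Prism, comparing competitive, uncompetitive and mixed models.

5. Finally, measure conversion of cortisol to 20β-dihydrocortisol by LC-MS, running a time course before testing the drugs, as potency can depend on substrate. Order the product standard now.

Every plate needs DMSO-only, no-enzyme and no-menadione controls, plus a known inhibitor such as rutin. Also test each drug with enzyme and NADPH alone, because CBR1 reduces many drugs and an apparent inhibitor may be a substrate.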